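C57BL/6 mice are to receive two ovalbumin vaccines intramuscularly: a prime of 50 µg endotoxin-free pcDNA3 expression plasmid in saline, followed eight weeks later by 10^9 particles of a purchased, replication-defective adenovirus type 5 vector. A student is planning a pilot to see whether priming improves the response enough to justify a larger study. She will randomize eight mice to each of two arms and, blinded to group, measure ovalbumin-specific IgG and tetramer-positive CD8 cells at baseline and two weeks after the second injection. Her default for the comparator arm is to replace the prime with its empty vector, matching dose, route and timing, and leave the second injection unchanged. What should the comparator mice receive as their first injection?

The comparator must show what the adenovirus achieves without prior ovalbumin immunization, while leaving the arms otherwise alike. Randomization, blinding, matched timing and an identical second injection are already specified. The remaining assumption is that the empty plasmid neither primes the measured response nor distorts the response to the adenovirus.

An empty vector is not inert. Its bacterial DNA contains unmethylated CpG motifs and can stimulate innate sensors even when free of endotoxin. That stimulation is expected to subside within days to a few weeks, well before the injection at eight weeks. Any lingering backbone effect would also occur in the primed arm, so matching it helps attribute a difference to ovalbumin expression.

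The backbone also carries a neomycin-resistance gene under a mammalian promoter, so it may elicit immunity to a foreign protein. However, both arms receive that gene, and responses to it would not register as ovalbumin-specific IgG or tetramer binding. The plasmid encodes no adenoviral capsid proteins, so it cannot induce antibodies that neutralize the second vaccine. If both vectors use a CMV promoter, they share a regulatory DNA sequence, which supplies no common protein antigen.

Saline would be preferable only if the aim were to count nonspecific backbone effects as part of the benefit, and if those effects were large enough to alter the decision. After eight weeks, and against the strong innate stimulus of the adenovirus itself, a useful priming benefit is expected to come from ovalbumin-specific memory. The empty-vector comparison tests exactly that, so a third arm would use more mice without helping the decision.

The comparator mice should receive 50 µg of endotoxin-free empty pcDNA3 in saline, intramuscularly, in the same volume and on the same schedule as the prime, as the student planned.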